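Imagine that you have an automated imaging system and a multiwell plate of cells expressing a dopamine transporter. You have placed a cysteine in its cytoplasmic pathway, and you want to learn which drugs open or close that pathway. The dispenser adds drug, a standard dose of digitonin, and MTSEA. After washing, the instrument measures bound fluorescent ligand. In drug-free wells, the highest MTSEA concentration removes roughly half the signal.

Would you call that half the full effect and start fitting rates? Think about what you would be assuming. The loss you see is how many transporters reacted, as a fraction, times how badly each was affected. You haven't measured either. You may object that MTSEA crosses membranes and that you added plenty. But even millimolar amounts can leave an inner cysteine untouched when permeabilization is inadequate. Your rates could be describing entry into the cell.

So spend your first plate on access. Have the software measure the cell outline and ignore the interior, and subtract wells containing a saturating competitor. You need binding as your readout, since leaky cells cannot sustain uptake.

Now vary digitonin along one axis, from none to more than 25 μg/mL, and MTSEA along the other, from 1 μM to 5 mM. Allow five minutes, wash, and read. Give every detergent level its own reagent-free reference.

Does inhibition keep growing with detergent? Then keep going. You want the first dose at which it stops growing while binding is still preserved. With that dose alone, a transported dye should barely accumulate, yet most binding at the outline should remain. Don't borrow somebody's number, because the evidence behind this range is narrow and your cells may differ. Only if inhibition flattens along both axes may you consider a real partial effect.

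Next, put the parent without your cysteine through the same treatment, and make sure its reaction is slow enough to neglect. Then compute k = ln(2)/(t × IC50), where t is 300 seconds and IC50 is molar.

Finally, bring in your drugs. Include them only during modification, and wash every well into the same buffer so that leftover drug cannot compete with your probe. A higher rate suggests a more open pathway, and a lower rate suggests a more closed one.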